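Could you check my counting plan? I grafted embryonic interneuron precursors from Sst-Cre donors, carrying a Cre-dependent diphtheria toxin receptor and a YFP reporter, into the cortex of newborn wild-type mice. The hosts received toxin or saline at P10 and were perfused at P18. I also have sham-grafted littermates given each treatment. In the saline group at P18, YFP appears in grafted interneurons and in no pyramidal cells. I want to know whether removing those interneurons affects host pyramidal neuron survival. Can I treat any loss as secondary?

Losses in these experiments arise either from toxin entering receptor-bearing cells or from the consequences of their death. When a whole animal carries the driver and receptor alleles, cells that look unlabeled at the endpoint may have been labeled and vulnerable at dosing, so the reporter needs mapping at that age. Your hosts are wild type, however, and their pyramidal neurons have no receptor transgene to activate. Go ahead and count them in fixed-width strips, comparing toxin with saline. If the shams show no toxin effect, read any loss as secondary.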